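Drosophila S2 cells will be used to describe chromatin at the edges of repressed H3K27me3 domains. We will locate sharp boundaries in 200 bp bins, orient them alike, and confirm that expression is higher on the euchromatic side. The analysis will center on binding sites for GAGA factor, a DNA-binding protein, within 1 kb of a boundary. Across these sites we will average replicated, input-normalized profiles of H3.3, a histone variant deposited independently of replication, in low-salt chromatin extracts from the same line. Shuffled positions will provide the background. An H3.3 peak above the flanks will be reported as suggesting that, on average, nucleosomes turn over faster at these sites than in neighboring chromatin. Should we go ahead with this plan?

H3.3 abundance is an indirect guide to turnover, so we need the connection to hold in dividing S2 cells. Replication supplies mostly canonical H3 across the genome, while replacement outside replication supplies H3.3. Frequent replacement can therefore build up the variant, but abundance also depends on how long it stays. Slowly exchanged nucleosomes that favor H3.3 could give a peak too, so it matters which sites we are averaging.

Ours are all bound by GAGA factor, which recruits remodelers and keeps chromatin open, making rapid replacement plausible. That alone does not prove the connection. There is experimental evidence, though limited, that H3.3 and directly measured turnover rise together at these sites, including near boundaries, although they can disagree at other kinds of boundary site.

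Could the boundary itself create a peak? Active chromatin on one side should give a step or slope, whereas we require a maximum above both flanks. Low-salt extraction may affect its height, but we are not converting height into a rate.

We should go ahead as planned, keeping the statement to the average across GAGA factor sites. I am fairly confident that a peak would support the wording proposed.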